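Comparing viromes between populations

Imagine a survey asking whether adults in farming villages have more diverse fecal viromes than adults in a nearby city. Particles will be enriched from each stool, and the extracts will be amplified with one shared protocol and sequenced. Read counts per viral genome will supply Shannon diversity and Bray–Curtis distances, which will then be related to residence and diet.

Both indices depend on relative abundance, so validate that first. Microviridae can account for roughly nine reads in ten from enriched stool, whether it undergoes multiple displacement amplification (MDA) or sequence-independent single-primer amplification (SISPA). Swapping methods, or finding that they agree, therefore cannot secure the indices. Laboratories differ on this pattern and few individuals underlie it, so each survey should test its own samples.

Retain unamplified portions of several rural and urban extracts, and amplify the rest both ways. With short qPCR amplicons at several positions per genome, determine the ratio of a resident Microviridae phage to a dsDNA phage in every portion.

Is this certain to reveal the true composition? No. It follows only selected phages, and it cannot detect losses before extraction. Bead-beating and enrichment might, for example, remove larger dsDNA phages.

Accordingly, when neither method lifts the ratio, review enrichment before crediting lifestyle. When only MDA lifts it, choose SISPA for sequencing. When either does, base the population comparison on unamplified material, allowing for the ssDNA that unamplified libraries can miss.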